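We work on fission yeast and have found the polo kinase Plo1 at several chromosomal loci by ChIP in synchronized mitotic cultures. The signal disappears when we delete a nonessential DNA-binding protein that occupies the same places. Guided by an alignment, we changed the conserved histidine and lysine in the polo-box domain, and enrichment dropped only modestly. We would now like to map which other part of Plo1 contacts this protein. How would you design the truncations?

Hold off on truncations, because you have not yet excluded the polo-box. Those two residues form the phosphate pincer. In budding yeast Cdc5, losing them costs only about a third to a half of the signal at cohesin, whereas disrupting the peptide-binding cleft removes almost all of it. That knowledge comes from one kinase and partner, so test it directly in Plo1.

Return to your alignment and build the equivalent of Cdc5 W517F/V518A/L530A, making sure to include the tryptophan. Assume that it may not support growth, and express it from the native promoter beside a repressible wild-type gene. After shutoff, collect wild-type, pincer, cleft and untagged strains at the same mitotic stage, and check Plo1 abundance. At each locus, subtract the untagged ChIP/input value from the others, then divide mutant by wild type.

If the cleft allele falls to background, pursue docking. Since misfolding could give the same result, mutate groups of the partner's serines and threonines to alanine, looking beyond Cdk sites and confirming that it still binds chromosomes. If substantial signal survives the cleft allele, start your truncations.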